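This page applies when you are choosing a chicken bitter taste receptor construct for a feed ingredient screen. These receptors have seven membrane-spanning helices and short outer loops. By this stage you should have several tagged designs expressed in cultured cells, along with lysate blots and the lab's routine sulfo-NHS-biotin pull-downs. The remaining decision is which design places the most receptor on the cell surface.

1. Check each design's model for accessible extracellular lysines, because surface receptors without them can escape labeling.
2. Require a known surface version to label well above an ER-retained one, since models can mislead.
3. If either requirement is unmet, image confocally alongside EGFP-CAAX, which avoids lysine chemistry. Divide each cell's marker intensity in double-positive pixels by its total above-threshold marker intensity.
4. Shortlist only clear leaders across transfections, as fine ranking is unproven.
5. Confirm in isolated plasma membranes against the retained control, because overlap alone cannot demonstrate insertion.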